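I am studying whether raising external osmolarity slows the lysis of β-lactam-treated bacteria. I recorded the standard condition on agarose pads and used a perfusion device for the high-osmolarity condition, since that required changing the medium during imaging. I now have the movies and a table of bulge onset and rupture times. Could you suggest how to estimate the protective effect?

Only your high-osmolarity cells experienced flow. That matters because perfusion can extend bulge lifetimes with no osmolyte added. A bulge on a cell swells toward rupture as the wall defect widens, whereas one that flow has dislodged stops swelling and can remain intact.

Supply the missing condition by perfusing standard medium through the same device, with the drug, rate and switching procedure unchanged. Measure protection relative to those cells.

Then add an attachment column to your table. Enter the time at which any bulge shows a gap from its cell or starts moving separately, and note what becomes of each part. Count this as an outcome competing with rupture. For both perfused conditions, give the share that detached and display lifetimes with those bulges retained and removed. Removal alone is biased, as durable bulges have longer to break free.

The evidence here is thin, and the effect should not be assumed where bulges stay connected. Graph the size of your longest survivors over time to see whether they separate and then stop growing.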